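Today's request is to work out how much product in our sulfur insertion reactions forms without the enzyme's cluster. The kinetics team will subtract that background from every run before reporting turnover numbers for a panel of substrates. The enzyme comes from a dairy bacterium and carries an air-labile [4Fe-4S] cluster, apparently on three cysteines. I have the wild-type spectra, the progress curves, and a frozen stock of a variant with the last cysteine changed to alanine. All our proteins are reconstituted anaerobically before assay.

The usual choice would be to call the single variant's rate background, but that assumes it has no cluster. Excess iron and sulfide may refill its weakened site. If it keeps about two-thirds of the activity, subtracting its rate would make our turnover numbers roughly threefold too low.

I therefore need to validate the blank first. I will prepare each single variant, the three doubles and the triple alongside wild type, with equal time in air. Straight off the column, I will express each A410/A280 as a fraction of the wild-type ratio. Then I will reconstitute them all alike, desalt, and repeat the measurement at matched concentrations. If our existing variant starts low and catches up, reconstitution is masking its defect.

It might still prove inactive, since tolerance is known from only a few proteins. Assays at equal loading in the linear range will tell me, and will show whether activity falls as more cysteines go. The team will get the reconstituted triple's rate as background, once I have checked its folding and its iron and sulfide content.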